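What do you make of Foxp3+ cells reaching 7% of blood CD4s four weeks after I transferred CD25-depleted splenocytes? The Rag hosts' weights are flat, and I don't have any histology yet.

Your graft is probably rebuilding a Treg compartment. CD25 depletion spares CD25-negative Foxp3+ cells, which expand readily in Rag hosts, and 7% is approaching normal. That could blunt colitis, but neither Treg frequency nor steady weight proves protection.

- Check your post-depletion flow and dose. Leftover CD25+ cells call for a second depletion round. Even after clean depletion, around 40 million splenocytes can protect, because B cells help that larger CD4 pool generate enough new Tregs.
- Measure fecal lipocalin-2 now and at week six, since inflammation can precede weight loss.
- Take histology from two or three mice now, and stain colon and mesenteric nodes for Foxp3. Follow the rest to weeks eight to ten.

If they stay healthy and your dose was high, pilot 20 million, as thresholds may vary. Alternatively, use 4 × 10^5 sorted CD4+CD25-negative CD45RB-high cells next time, checking the inoculum for Foxp3. Should that also fail, look at host flora.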